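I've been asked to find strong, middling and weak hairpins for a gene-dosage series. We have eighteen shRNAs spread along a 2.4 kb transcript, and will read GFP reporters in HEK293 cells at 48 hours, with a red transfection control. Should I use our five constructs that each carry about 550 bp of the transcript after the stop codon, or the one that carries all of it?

One construct is tidier, but my candidates would then differ in something besides the quality I'm grading, namely where they act. If a score responds to such a side property, whatever has most of it gets misclassified. Disease genes look unusually connected in interaction networks partly because they belong to functions with unusual wiring of their own.

My score is leftover green signal. It's known, though the reason isn't settled, that long inserts can understate knockdown, and that sites far from GFP tend to leave more fluorescence. My "middling" hairpin could be a strong one with a distant site, and two rungs of the series would really be the same dose.

So a shared full-length reporter doesn't guarantee fair grades. I'll use the five short constructs, which fall within the working range of 400–650 bp, and test each hairpin against the piece containing its site. Each piece gets its own empty-vector and non-targeting controls. Then I'll confirm the three chosen levels on the native transcript.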